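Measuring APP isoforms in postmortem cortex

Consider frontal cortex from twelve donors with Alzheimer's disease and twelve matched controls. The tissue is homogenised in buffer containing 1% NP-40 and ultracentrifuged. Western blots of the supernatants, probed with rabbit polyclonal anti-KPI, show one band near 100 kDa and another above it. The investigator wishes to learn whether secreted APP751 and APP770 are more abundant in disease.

The usual approach is to integrate both bands and label the sum secreted APP. However, anti-KPI can detect a band near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise. It may be immature APP or the related protein APLP2, and including it can create or conceal a group difference. Even the upper band may contain full-length APP, since cleavage removes just 5–10 kDa and glycosylation also affects migration.

Begin by reviewing the extraction. NP-40 keeps full-length APP in the supernatant despite ultracentrifugation. A detergent-free, high-speed supernatant should favour secreted forms, although this needs confirmation with an antibody to the intracellular C-terminus.

Next, separate pooled extract on a 7.5% gel. Detect rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in separate fluorescence channels, using parallel lanes for anti-sAPPβ if it is also a rabbit antibody. When tissue is scarce, co-probe the study membranes themselves.

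Find the KPI band that overlaps the upper sAPPα band, and note its position against the ladder. The lower sAPPα band comes from APP695, which lacks KPI and cannot validate a neighbouring signal.

Place a tight box of constant size around that upper band, with its bottom edge at the intensity minimum between the bands. Sample background clear of both, and record the lower band as unidentified. Settle the treatment of unresolved lanes before unblinding, and verify the box against the overlap on every co-probed membrane.

Finally, subtract background, normalise to loading and report APP-KPI immunoreactivity. This pools APP751 and APP770, both cleaved and intact. To address secretion, quantify the upper band obtained with each cleavage-specific antibody. Any claimed increase must appear there too.

This assignment derives from one antiserum and a few cortical extracts. Repeat it for each new antibody, tissue or fraction, and measure the lower band's contribution in your own material.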